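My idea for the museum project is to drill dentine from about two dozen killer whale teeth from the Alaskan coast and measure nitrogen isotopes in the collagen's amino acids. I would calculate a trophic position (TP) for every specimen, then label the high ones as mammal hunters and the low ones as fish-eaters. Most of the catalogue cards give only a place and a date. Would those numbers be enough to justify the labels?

Before labelling anything, I must test the ranking on teeth from whales whose diets are independently known. In North Pacific killer whale teeth, the usual glutamic acid–phenylalanine (Glu − Phe) gap puts mammal-eaters below fish-eaters, so my labels could come out backwards.

Switching to proline (Pro) won't excuse me from that test. In Norwegian killer whale skin, the proline equation gives plausible values where the usual one is about two levels low. But findings differ from lab to lab, and it can misrank species and reverse diet groups in teeth too.

First, I'll find reference teeth with stomach records or sighting histories, covering both diets. One group alone could support the level but would say nothing about order. I also need to establish which population each specimen belongs to, since whales sharing a coast can belong to separate ones. I should compare unknown animals only within one population and tissue.

Second, I'll work out each reference group's expected TP as one plus the mean TP of its prey, weighted by their shares of the diet.

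Third, I'll calculate TP = 1 + (Pro − Phe − 3.1)/4.5, starting with exactly those constants. Beside it I'll put TP = 1 + (Glu − Phe − 3.4)/7.6, and judge both on level and order.

Fourth, I'll carry through the errors on 3.1 ± 1.7‰ and 4.5 ± 2.2‰, which amount to a standard deviation of roughly 1.5 levels around TP 4.

Fifth, if TP blurs modest diet differences, I'll try clustering multi-amino-acid profiles and see whether the known diets separate. I can't count on threonine, which fails to track diet in the Norwegian skin.

If the proline equation matches level and order, I'll use it for that population's teeth. If it matches only order, it becomes a relative index. If it misranks the references, or I can't obtain any, I won't assign diets from TP.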